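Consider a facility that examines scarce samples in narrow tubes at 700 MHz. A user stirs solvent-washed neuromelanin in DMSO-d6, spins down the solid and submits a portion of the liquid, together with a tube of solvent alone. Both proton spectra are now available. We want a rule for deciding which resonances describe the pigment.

Let soluble impurities weigh f per unit mass of pigment. Since roughly 5% of pigment dissolves, their share of the extract is f/(f + 0.05). Thus 1% becomes about a sixth, while the blank shows nothing.

Fresh solvent depletes impurities, whereas the pellet keeps supplying pigment. Therefore, re-extract it two or three times, stirring very slowly for 48 hours, and compare identical, long, water-suppressed acquisitions. Reject vanishing peaks, typically including 7.2 ppm.

Finally, diffusion varies inversely with radius, so small free molecules move faster. Measure it before assigning anything, and suspect signals outpacing dolichol at 5.1 ppm.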